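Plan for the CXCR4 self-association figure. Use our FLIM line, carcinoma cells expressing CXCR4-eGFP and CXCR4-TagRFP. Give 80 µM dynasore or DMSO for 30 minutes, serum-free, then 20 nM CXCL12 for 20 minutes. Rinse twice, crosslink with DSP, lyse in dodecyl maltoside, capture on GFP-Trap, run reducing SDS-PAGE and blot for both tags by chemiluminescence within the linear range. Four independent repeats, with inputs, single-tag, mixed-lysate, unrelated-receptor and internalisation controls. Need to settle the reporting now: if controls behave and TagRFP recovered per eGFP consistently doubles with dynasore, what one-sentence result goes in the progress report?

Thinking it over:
Before choosing the words, I should check whether dynasore could double this ratio without changing what is associated with the receptor. It is coloured and can interfere with fluorescence, which would concern me if I were measuring lifetimes in this line. Here, though, the tags are only epitopes, and the light comes from a membrane after washing, electrophoresis and transfer. There is no credible route for an optical artefact.

Could leftover compound disturb the chemistry? Two rinses should take 80 µM down to around a micromolar or less in solution, against DSP at roughly a millimolar and dodecyl maltoside at ten to twenty millimolar. Even allowing for some retention in cells, that is too little to consume the crosslinker or change solubilisation. DSP also crosses membranes, so receptors held at the surface should have no large advantage in access over those in endosomes.

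Abundance is another possibility, since blocking uptake could spare CXCR4 from degradation. But twenty minutes with ligand is short against degradation that generally takes an hour or more, making a twofold difference unlikely. I am normalising to captured eGFP, and the inputs would expose a shift in available TagRFP. The mixed-lysate and unrelated-receptor controls cover association after lysis and indiscriminate capture of neighbours.

That leaves how much I claim. Dynasore affects membrane cholesterol and actin as well as dynamin, so showing that internalisation fell would not establish why association rose. Crosslinked recovery also cannot distinguish dimers from larger clusters. Neither point undermines a sentence that names the treatment and the measurement, and four consistent repeats would make me confident in it without further experiments.

If the data come out that way, I will write: “In CXCL12-stimulated carcinoma cells, dynasore increased CXCR4 self-association approximately twofold relative to DMSO, measured as CXCR4-TagRFP recovered per CXCR4-eGFP by co-immunoprecipitation after crosslinking in four independent experiments.”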